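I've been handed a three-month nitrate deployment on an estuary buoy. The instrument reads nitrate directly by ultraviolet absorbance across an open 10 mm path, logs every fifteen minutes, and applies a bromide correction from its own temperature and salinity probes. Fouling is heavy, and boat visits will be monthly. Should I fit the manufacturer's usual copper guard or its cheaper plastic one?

Sea salt's ultraviolet absorbance is the obvious worry, but the bromide correction already deals with that.

More interesting is that one guard releases something into the water being measured. A substance introduced that way can sabotage a detection reaction and make concentrations look small. In Griess analysers, copper intakes can remove 20–90% of the estuarine nitrate signal, apparently because Cu(I) consumes the diazonium intermediate, and onboard standards give no warning.

For that to happen, there must be a colour reaction to disrupt. My instrument measures light absorbed by nitrate itself. It has no reductant, no diazonium and no dye, so this interference has nothing to act on.

That leaves fouling to decide the choice, and a month between visits favours copper. I'll fit the usual guard, calibrate normally, and clean the optical windows at each visit.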